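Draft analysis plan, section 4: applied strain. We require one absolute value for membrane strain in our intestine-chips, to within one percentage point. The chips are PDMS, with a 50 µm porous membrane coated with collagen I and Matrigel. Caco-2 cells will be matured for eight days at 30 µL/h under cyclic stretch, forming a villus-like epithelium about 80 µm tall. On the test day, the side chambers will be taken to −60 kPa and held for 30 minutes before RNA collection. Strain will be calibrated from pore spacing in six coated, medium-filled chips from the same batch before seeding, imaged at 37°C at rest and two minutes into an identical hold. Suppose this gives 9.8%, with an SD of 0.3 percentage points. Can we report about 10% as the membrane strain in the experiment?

The obvious worry is that you calibrate a bare membrane and then use one carrying an epithelium thicker than itself. Resistance to stretch depends on modulus times thickness, though. Taking a typical 1 MPa for PDMS, your 50 µm membrane contributes about 50 N/m. Assuming 1 to 10 kPa for the cells, an 80 µm layer adds only 0.08 to 0.8 N/m. That is under 2% of the membrane's stiffness, or less than 0.2 percentage points of strain. Pores reduce the margin somewhat, but the chamber walls also carry load, which dilutes the cells' effect.

Next, you image at two minutes but hold for thirty. Cured PDMS at 37°C is far above its glass transition and creeps little at this strain, while relaxation in the cells hardly matters when they bear so little load. Its gas permeability shouldn't matter either with the vacuum held at the set pressure.

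Eight days of cycling in medium could change the material slightly. However, 10% is a mild deformation for PDMS, and using up your tolerance would take a stiffness change approaching a tenth. Nothing you describe points to that. Coating, temperature, liquid filling, batch and pressure are already matched.

Finally, six chips with an SD of 0.3 give a 95% confidence interval on the mean of about 9.5 to 10.1%, comfortably within your requirement. Pore spacing also measures the membrane directly. Cells at the villus tips may experience a different strain, but that isn't the quantity you are claiming.

So yes, I'm confident you can use the calibration as planned. Report a membrane strain of approximately 10% (9.8%, SD 0.3 percentage points, six chips), measured from pore spacing at −60 kPa in coated chips before seeding.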